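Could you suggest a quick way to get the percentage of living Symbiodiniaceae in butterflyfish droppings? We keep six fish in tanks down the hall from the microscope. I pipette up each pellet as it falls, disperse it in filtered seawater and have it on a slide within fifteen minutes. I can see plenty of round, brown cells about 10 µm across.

Most people would start with an ordinary viability stain, and you should too. Doubt arises with formalin-fixed samples, where people settle for counting intact cells even though trypan blue reportedly still marks the symbionts that died beforehand. Your pellets reach the microscope fresh in seawater, so that question never comes up. Mix two parts 0.4% trypan blue with three parts suspension, wait five minutes, and divide brown cells by brown plus blue for each fish. Check the stain on healthy and heat-killed symbionts, and read the result as current membrane integrity.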